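Whenever we measure a part and report on the whole, a change in which part we get can masquerade as a discovery.

Consider plankton surveys run from commercial ships. Over decades, the open-ocean waters they visit can show no warming even as the surrounding region heats up. The routes have probably wandered across temperature differences larger than the warming itself.

Or take the reference equations that tell doctors how much air healthy lungs should hold. One version, pooled across ancestry groups, predicts larger volumes for the very old than any earlier group-specific equation. Its age curve probably absorbs a shifting ancestry mix. In each case, the trend seems partly to describe who or what got counted.

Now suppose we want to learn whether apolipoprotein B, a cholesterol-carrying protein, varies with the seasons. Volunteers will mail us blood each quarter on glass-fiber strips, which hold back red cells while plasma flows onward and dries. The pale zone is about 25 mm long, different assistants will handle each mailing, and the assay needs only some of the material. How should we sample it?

Here the scissors set the shipping route. If winter's assistant favors one end and summer's the other, any unevenness along the strip becomes a seasonal cycle.

The analogy cannot say which end is richer. As it happens, the first 5 mm beyond the red cells can yield nearly twice the protein per area of the remainder, where recovery tapers gently. The cause is unknown, and the evidence comes from one design, so we should first map our own strips in 5 mm sections.

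Unless that map disagrees, everyone should cut at 5 and 20 mm from the red-cell edge, discard the near band and extract the long piece whole. Where a strip's proteins all run high or low together, we multiply by the average total protein divided by that strip's total. We also keep the uncorrected figures, since this adjustment would erase any real seasonal change in total protein.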